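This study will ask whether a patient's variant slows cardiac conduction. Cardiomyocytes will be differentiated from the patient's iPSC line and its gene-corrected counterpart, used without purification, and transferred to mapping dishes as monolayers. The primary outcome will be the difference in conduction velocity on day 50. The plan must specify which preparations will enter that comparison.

The conventional choice would be to compare sheets replated around day 40. In unpurified m34Sk3 cultures, however, replating from day 21 onward itself produces clustering and slow, uneven conduction, while replating by day 18 preserves uniformity. Older cardiomyocytes could be losing their ability to form connected pathways, or accumulated matrix could make the cultures dissociate in clumps. If our lines behave similarly, late transfer could imitate or mask an effect of the variant.

The primary analysis will therefore use sheets replated on one common early day and aged in their mapping dishes. We will report velocity, wavefront continuity and capture at 60 and 100 beats per minute, alongside undissociated day 50 controls for each genotype.

Any later schedule must first qualify in both lines. Sister wells will be replated at equal viable density around days 15 and 25, then mapped with undissociated wells around day 40. Late sheets must be uniform and match the early sheets' speed.

We will estimate the genotype effect from sheets seeded on day 15 and left in place for 35 days.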